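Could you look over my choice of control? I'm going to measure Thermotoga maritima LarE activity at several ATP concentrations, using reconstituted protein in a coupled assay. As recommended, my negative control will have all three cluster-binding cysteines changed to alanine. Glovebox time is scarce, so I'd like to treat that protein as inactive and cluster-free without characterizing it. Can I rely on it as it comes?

The triple is the right candidate, but check your preparation. It has almost no activity or as-purified cluster peak, whereas reconstituted single variants absorb almost normally and keep about two-thirds of the assay signal.

1. Purify it alongside wild type and compare A410/A280 immediately at 100 μM protein.
2. Confirm that it folds, for example by circular dichroism.
3. Reconstitute and desalt both, then rescan to learn how much absorbance appears without the three cysteines.
4. Assay both anoxically against a no-enzyme blank.

If the triple is folded and near background while wild type is active, use it.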